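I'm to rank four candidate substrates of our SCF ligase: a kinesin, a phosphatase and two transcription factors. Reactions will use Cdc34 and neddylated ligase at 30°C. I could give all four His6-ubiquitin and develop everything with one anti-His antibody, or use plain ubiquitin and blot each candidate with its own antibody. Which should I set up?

The first is tidier, but it has one altered molecule representing the natural one in four different encounters. An appendage can hinder a contact with one partner and be irrelevant to the next, so using it everywhere needn't be fair.

I'm reminded of genes cut short by an early stop codon. The remaining peptide of about twenty residues can apparently work perfectly well, yet go dead when given a detection tag, possibly through disturbed folding or binding. The tag's failure gets blamed on the peptide.

Here a candidate would take the blame. His6 on ubiquitin can strongly suppress modification of one SCF substrate while sparing another, so I might put the best one last with my positive control looking fine. The evidence is thin and the mechanism unknown, so I can't guess which of mine are vulnerable.

Plain ubiquitin, then, at 75 µM, with 0.2 µM substrate and 50 nM ligase. I'll stop aliquots at 0, 2, 5, 15, 45 and 90 minutes and rank by the initial ligase-dependent loss of the unmodified band, keeping exposures unsaturated. If anyone brings me a weak His6 result, I'll rerun it with both ubiquitins, beside a strong substrate, before interpreting it.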